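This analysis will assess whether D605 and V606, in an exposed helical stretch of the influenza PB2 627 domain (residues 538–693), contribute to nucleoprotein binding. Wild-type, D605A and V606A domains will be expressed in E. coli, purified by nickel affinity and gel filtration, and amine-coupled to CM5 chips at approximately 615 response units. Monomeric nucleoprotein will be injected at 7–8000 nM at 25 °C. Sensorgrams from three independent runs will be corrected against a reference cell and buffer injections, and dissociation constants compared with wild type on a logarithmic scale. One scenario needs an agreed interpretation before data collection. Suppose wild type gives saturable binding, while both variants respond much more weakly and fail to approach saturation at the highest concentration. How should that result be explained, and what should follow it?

I first wonder whether the alanines unfold the domain. Alanine suits helices and exposed positions usually tolerate it, although valine could contribute some packing. Nickel purification should treat all three proteins alike, and gel filtration removes aggregates and would probably reveal gross unfolding. Two separately misfolded variants that elute like wild type seem unlikely.

Then I consider the chip. Acidic coupling buffer, attachment through lysines, ethanolamine and any regeneration can inactivate some protein. Neither substitution changes a lysine, however, and loading is matched. Inactivation would mainly lower the plateau while the surviving molecules still saturated at wild-type concentrations, so it would not explain the shifted curves. Nucleoprotein sticking to dextran is largely removed by the reference subtraction, and wild-type saturation argues against it dominating.

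I would therefore read this as weaker affinity, with both D605 and V606 contributing to nucleoprotein binding, either by contact or by shaping the local surface. Without saturation, I would report the variant dissociation constants as lower bounds, roughly above 8 µM if responses stay below half the expected plateau, and give minimum fold changes. I would follow with circular dichroism and thermal melts to confirm folding, then a solution binding measurement at higher concentrations.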